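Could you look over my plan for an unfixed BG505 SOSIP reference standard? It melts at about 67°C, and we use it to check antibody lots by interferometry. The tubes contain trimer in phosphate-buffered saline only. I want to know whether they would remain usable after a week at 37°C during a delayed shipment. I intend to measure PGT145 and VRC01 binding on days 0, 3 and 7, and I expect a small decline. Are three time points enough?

Your trimer sits in saline alone, so its thermostability is a reasonable guide and your schedule is fine. Sampling within hours matters when unfixed Env is warmed in carbomer-lecithin adjuvant, which can abolish apex and CD4-binding-site signals together within three days. Your tubes contain no adjuvant. Go ahead with days 0, 3 and 7 in duplicate, staying within the assay's linear range. For each antibody, calculate 100 × response / untreated starting response. Expect roughly nine-tenths to remain after the week, and compare the measured value with your usual acceptance limit.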